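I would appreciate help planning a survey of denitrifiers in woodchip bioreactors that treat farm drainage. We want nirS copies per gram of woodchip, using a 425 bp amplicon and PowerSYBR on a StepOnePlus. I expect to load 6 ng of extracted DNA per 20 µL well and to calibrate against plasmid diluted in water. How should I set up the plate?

A qPCR copy number comes from comparing the cycle at which a sample crosses threshold with the cycles at which the standards do. That comparison works only if both multiply at the same rate. With long amplicons in PowerSYBR, nearly DNA-free wells such as your standards amplify less efficiently than DNA-rich extracts. Your samples gain a little every cycle, and the gain is reported as extra starting copies. An acceptable standard-curve slope does not rule this out.

Carrier DNA largely closes the efficiency gap and reduces that overestimate. Use pUC19, once you have made sure the nirS primers do not match it. Aim for 0.05 ng/µL final, and do not exceed 0.1 ng/µL, because higher doses produce artifactual efficiencies above 100%. When you assess agreement between standards and extracts, use per-well efficiencies, fitted in LinRegPCR from data without baseline subtraction.

For 100 reactions, replace 10 µL of the water in your master mix with pUC19 at 10 ng/µL, and use that one mix for standards, extracts and blanks.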